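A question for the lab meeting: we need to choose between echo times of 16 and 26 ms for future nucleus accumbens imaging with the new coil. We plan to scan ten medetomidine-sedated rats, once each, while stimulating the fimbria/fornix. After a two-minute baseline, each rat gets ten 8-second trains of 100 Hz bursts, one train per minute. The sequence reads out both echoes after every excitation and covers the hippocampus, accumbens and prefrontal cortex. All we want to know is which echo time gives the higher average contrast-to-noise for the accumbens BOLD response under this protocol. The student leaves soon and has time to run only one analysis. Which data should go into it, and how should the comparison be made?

Both echoes follow the same excitation, so each rat supplies a closely matched comparison. Sedation depth, electrode placement and the neural response are shared between them. BOLD contrast should rise with echo time, flatten near the tissue's T2*, and then fall as signal disappears. The accumbens is deep and exposed to susceptibility gradients, so either 16 or 26 ms could win.

I wonder about ten strong trains spaced a minute apart. With one train or much longer rests, there would be little carryover. With many closely packed trains, responses could shrink or even change sign. Here, 52 seconds should allow most vascular recovery, although neural adaptation or an early afterdischarge remains possible.

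Would that justify keeping only the early trains, or discarding the first? I don't think so. A changing response should scale both echoes similarly, and the question concerns average performance under this very protocol. Selecting trains would lose precision and answer a different question. The hippocampus and prefrontal cortex may respond more strongly, but their relaxation times and coil sensitivity differ, so they cannot stand in for the accumbens.

Adaptation could matter for the noise estimate, because residuals from a fixed response model would include unmodelled signal and penalise the more sensitive echo. The baseline avoids that. Two minutes is short for characterising slow drift, but should suffice for a paired comparison of fluctuations on the timescale of one response.

I would use all ten trains from all ten rats, taking the accumbens time course separately at each echo. The student should divide the mean fitted response amplitude by the standard deviation of the detrended baseline, then report the mean of the ten within-rat differences with its 95% confidence interval. Both echoes should share one anatomical mask and identical motion correction. I would adopt the echo with the higher mean, calling the preference weak if the interval spans zero. I am confident the comparison is fair, though the margin may be small.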